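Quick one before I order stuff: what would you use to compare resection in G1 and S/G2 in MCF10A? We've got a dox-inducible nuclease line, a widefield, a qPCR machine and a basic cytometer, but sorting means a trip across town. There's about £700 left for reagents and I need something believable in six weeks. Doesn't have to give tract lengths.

I'd use the widefield to measure RPA2 foci after pre-extraction, assigning cell cycle stage by EdU and integrated DAPI. That compares both populations on one coverslip without sorting.

- Buy an RPA2 antibody, EdU and a fluorescent azide, and make your own click mix. Allow roughly £500 to £600, and borrow γH2AX antibody and secondaries if possible.
- Pilot 0, 2, 4, 8 and 24 hours of dox at about 1 µg/ml. Choose the earliest time with clear cutting in both phases and S/G2 RPA above background, so few cells change phase after damage. With I-PpoI breaks in ribosomal DNA, late fixation can also hide the difference because G1 cells eventually resect, possibly through repeated cutting. Your system may differ, so check by keeping one later time and reporting it separately.
- Pulse with 10 µM EdU for 20 minutes, pre-extract in CSK with 0.5% Triton for 5 minutes on ice, and fix in 4% formaldehyde.
- Score at least 200 cells per phase in three experiments against phase-matched no-dox controls, since replication also gives RPA signal. Use γH2AX to check cutting in both phases, and CtIP knockdown to show that the RPA reflects resection.

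Allow two weeks for optimisation, three for repeats and one spare.

RPA flow cytometry is quicker if your nuclease makes many breaks. If it cuts only one or a few known sites, choose restriction digest qPCR instead, comparing cycling cells with cells held in G1 by 1 µM palbociclib for 24 hours. That can also detect shorter resection that imaging misses, so blank G1 nuclei don't prove there is none.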